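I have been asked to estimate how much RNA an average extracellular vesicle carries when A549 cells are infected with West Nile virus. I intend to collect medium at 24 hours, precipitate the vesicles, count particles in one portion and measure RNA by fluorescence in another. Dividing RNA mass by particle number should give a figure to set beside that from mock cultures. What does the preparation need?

My dye cannot tell host RNA from viral RNA, and an untreated pellet will contain both. Heating would remove detectable infectivity, but viral RNA traces would still enter my numerator. With at least one West Nile strain in A549 medium, including RNase during heating takes that RNA below detection by endpoint RT-PCR.

I will therefore clarify the medium, add RNase A to 1 U/mL and hold it at 56°C for 30 minutes. After spinning at 3,000 × g for 15 minutes at 4°C, I will precipitate the supernatant with ExoQuick-TC. Mock medium gets the same handling, and everything stays in containment until a plaque assay confirms inactivation.

I also need to be careful about what the ratio means. Host RNA and intact-looking vesicles remain after treatment, but nobody knows what fraction of either survives. My mock cannot expose a loss that it shares with the infected samples. I will use only pellets that test negative for viral RNA and report the result as RNA per particle recovered after treatment.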